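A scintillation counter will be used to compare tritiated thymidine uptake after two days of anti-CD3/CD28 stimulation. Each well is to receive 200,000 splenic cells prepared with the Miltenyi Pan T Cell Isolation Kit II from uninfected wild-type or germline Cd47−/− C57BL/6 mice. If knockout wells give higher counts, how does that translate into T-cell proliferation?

Assuming two contributing populations, counts equal aT + bK, where T and K count conventional T cells and NK1.1+ cells, and a and b are their uptakes per cell.

Immature NK cells lack the kit's targets and are commoner in knockouts, raising K. NK1.1+ cells also divide more in knockout cultures. Counts can therefore rise with a unchanged, and the counter cannot separate the terms.

Switch to dye dilution. Stain both genotypes for CD3, CD4, CD8 and NK1.1 before and after culture, seed 200,000 divided by the CD3+ fraction, and compare NK1.1-negative CD4+ and CD8+ cells.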